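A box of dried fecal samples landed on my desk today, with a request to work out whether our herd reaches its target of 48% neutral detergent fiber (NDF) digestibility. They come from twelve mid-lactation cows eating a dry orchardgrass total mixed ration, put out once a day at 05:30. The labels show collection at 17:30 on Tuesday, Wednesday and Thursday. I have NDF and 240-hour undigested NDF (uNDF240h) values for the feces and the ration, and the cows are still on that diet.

The natural first move is to put the dry matter values into 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], average all thirty-six results and compare with 48%.

But 17:30 is twelve hours after feeding. Fecal uNDF240h usually climbs from a low in the first four hours to about its highest by then, and fecal NDF moves proportionally less. My average would probably describe the best part of the day. Close agreement among the three evenings wouldn't reassure me, since they share the bias.

I'll label this result as likely high, perhaps by one to three points. That allowance is too loosely established to subtract, but it means a narrow pass settles nothing.

For a better answer, I'll request three new days of samples at 13:30, eight hours after delivery. Alternatively, I can take fresh pairs at 17:30 and the next 05:30 and average them. Because those times have little evidence behind them, I'll also compare several cows with their own composites, collected every three hours through day and night.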